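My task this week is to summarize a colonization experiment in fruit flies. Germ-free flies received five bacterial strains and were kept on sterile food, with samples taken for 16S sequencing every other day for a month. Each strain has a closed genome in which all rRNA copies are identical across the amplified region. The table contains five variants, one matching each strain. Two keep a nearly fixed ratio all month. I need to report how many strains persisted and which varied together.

That fixed ratio makes me pause briefly. In a community of unknown membership, it could come from differing 16S copies inside one bacterium or from two bacteria living in step. The time course would not tell me which, and I would have to classify the sequences and look for both in whole genomes before counting.

Here the membership is known, the genomes are closed, and each strain yields just one amplicon sequence. All five variants are accounted for, so no cell in these flies should be supplying two of them. A search through public genomes could not improve on the genomes of the very strains we added.

I can treat each row as its strain and get on with the summary. I'll score persistence from detection in the late samples, plot the trajectories, and examine correlations in raw reads and in fractions, remembering that with only five members a bloom in one depresses all the other fractions. The steady pair stays as two strains. I'll describe them as varying together, without claiming that either depends on the other.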